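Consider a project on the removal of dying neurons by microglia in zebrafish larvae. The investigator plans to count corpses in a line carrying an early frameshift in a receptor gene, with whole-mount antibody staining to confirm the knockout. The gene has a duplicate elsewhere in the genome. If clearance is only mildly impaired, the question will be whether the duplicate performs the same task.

A gene can encode several proteins, and a mutation that eliminates the longest may spare others. In adult Drosophila heads, the frameshift drpr^CR1 loses full-length Draper but has extra Drpr-III, while the accepted null drpr^Δ5 gives bands matching short isoforms. Both stain negative. It has not been demonstrated that these remnants weaken either phenotype, and the observation does not predict what a fish allele makes. It does supply a starting procedure.

First, blot mutant and wild-type larval heads at the stage to be scored, with a confirmed protein null if one is available. Use antibodies covering the predicted isoforms, remembering that a C-terminal antibody misses N-terminal fragments. Total transcript abundance is no substitute, since it can rise while an isoform disappears.

Second, cross the allele to a deficiency spanning the locus, where one exists, and score the offspring beside homozygotes and wild type. Poorer clearance suggests residual activity, although equal clearance cannot exclude it.

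If clearance worsens, the first remedy to try is removal of the coding region. Verify protein loss and score that line before attributing anything to the duplicate.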